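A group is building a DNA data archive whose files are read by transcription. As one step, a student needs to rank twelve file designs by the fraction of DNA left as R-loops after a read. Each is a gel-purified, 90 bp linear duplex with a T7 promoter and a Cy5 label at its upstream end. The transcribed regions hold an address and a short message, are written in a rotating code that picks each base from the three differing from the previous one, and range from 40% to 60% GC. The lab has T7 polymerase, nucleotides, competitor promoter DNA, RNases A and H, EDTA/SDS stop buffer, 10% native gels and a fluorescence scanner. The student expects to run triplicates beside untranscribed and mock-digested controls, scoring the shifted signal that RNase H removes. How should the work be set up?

The readout is sound in principle. Because Cy5 labels the DNA, shifted signal over total lane signal gives the required fraction, and free RNA is invisible. Competitor promoter and SDS should remove shifts due to bound polymerase, while RNase H sensitivity distinguishes hybrids from other slow species. Digestion has to precede the stop buffer, which would inactivate the enzyme.

The larger doubt is whether these designs leave measurable R-loops at all. T7 polymerase normally peels its transcript away, so the RNA must invade the duplex and then resist displacement by the other DNA strand. Runs of G in the transcript and negative supercoiling strongly favour this. A rotating code forbids even two consecutive Gs, whatever the GC content, and a linear 90 bp duplex offers no supercoiling and only about 70 transcribed bases. Purine-rich stretches or invasion at the free end might still give some hybrid, but there is a substantial risk that all twelve will sit at background. Triplicates would then rank noise, and neither planned control could distinguish true absence from hybrids lost in handling. RNase A could add to that loss, since it attacks hybrids at low salt, and it is unnecessary for this score.

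The work should therefore begin with one pilot gel that includes a positive control of the same length, promoter and label, with several runs of four Gs early in a G-rich non-template strand. It should run beside the three designs with the most G- and purine-rich transcripts, using the planned controls. If the designs give RNase H-sensitive shifts clearly above background, all twelve can proceed in triplicate. If nothing shifts, the assay is not yet informative. If only the positive control shifts, a single pass through the other nine is enough, with all negatives reported as tied below the detection limit.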